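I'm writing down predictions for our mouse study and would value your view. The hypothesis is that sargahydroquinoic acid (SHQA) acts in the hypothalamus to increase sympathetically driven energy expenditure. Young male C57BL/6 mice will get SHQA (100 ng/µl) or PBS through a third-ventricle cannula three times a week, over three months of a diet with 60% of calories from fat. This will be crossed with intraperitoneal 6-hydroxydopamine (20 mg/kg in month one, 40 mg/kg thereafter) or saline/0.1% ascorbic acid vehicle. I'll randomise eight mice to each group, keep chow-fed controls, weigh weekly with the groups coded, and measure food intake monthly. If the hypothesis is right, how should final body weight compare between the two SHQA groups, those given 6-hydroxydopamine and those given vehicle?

Your prediction depends on 6-hydroxydopamine cutting the peripheral sympathetic output while leaving the hypothalamus able to respond. It crosses the mature blood-brain barrier poorly, but the cannula track and the naturally leaky median eminence offer possible ways in. To mislead you, enough would have to enter to disable the circuit that SHQA acts on. That seems unlikely once the surgery has healed, because the compound oxidises quickly and is taken up by peripheral terminals. Even then, it would probably blur the site of the block without reversing the weight difference.

The injections also do more than denervate. They cause an initial burst of noradrenaline release and can briefly suppress feeding, which would make treated mice lighter. To hide your effect, that loss would have to persist and match the several grams that SHQA might plausibly save. Transient dips are more likely at these doses, and your PBS plus 6-hydroxydopamine group will reveal any lasting cost. The ascorbate is a small dose for an animal that makes its own, and both arms receive it.

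SHQA itself is a lipophilic, oxidisable hydroquinone, so some could be lost to tubing or air. Both SHQA groups would share that loss, and it would erase the contrast only if too little remained to act. Fresh solutions and your SHQA versus PBS comparison cover that.

If the hypothesis is right, the SHQA mice given 6-hydroxydopamine should finish heavier than the SHQA mice given vehicle, approaching the weight of the PBS plus 6-hydroxydopamine group. The rescue may be partial, since terminals regrow and the adrenal medulla is spared. I would record the decisive prediction as an interaction: SHQA reduces weight gain clearly in intact mice and much less in denervated mice, without a difference in food intake large enough to explain it.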